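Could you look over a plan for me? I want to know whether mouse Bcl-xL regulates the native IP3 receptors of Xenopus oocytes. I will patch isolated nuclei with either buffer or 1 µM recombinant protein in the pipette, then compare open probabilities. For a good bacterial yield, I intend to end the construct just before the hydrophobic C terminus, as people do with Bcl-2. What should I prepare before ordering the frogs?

Each trace reports how a membrane-embedded channel responds to the particular molecule in your pipette, so a flat result may reflect the construct. On mammalian IP3R1, 1 µM full-length Bcl-xL inhibits, while the tailless form does nothing detectable despite being folded and stable. Purified Bcl-2 tolerates the deletion, making it a misleading precedent. You will need to check whether your mouse and frog pairing behaves likewise.

Make full-length protein your main reagent. Measure its intact mass, because soluble bacterial Bcl-xL sometimes loses part of its tail without looking different on a routine gel.

Next, confirm activity on dye-loaded liposomes. Titrate 8–500 nM against 100 nM Bax plus 20 nM cBid, dividing by release without Bcl-xL. Half-inhibition around 20 nM is your rough guide.

Then patch with vehicle and equal doses of both constructs at submaximal IP3. If they perform equally well, the short one is usable in those conditions. If only the long one works, continue with it, and try higher doses before describing the other as inactive.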